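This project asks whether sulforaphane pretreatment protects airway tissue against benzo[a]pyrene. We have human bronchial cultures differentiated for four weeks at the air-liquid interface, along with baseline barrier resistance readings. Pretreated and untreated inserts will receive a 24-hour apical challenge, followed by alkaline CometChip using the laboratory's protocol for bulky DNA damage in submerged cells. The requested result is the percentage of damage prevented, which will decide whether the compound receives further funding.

Percent protection is meaningful only if the unprotected response stands clearly above background. Detecting that response requires hydroxyurea (HU) and cytarabine (AraC) to hold repair intermediates open. However, the monolayer recipe of 1 mM and 10 µM raises vehicle damage in differentiated cultures, which can shrink our denominator and make the estimate unstable.

We will therefore first test basal HU at 0, 0.125, 0.25, 0.5 and 1 mM, with AraC at one hundredth of each concentration, against vehicle and 0.57 µg/cm² benzo[a]pyrene. The expected choice is 0.25 mM with 2.5 µM. Because that value rests on limited evidence, our pilot must confirm a clear response, no inhibitor cytotoxicity, and controls no higher than 20–30% tail DNA.

Using the selected pair throughout exposure, we will record each insert's median tail DNA. Net damage is the challenged value minus the vehicle value with matching pretreatment and inhibitors. Protection equals 100 × (1 − net damage with sulforaphane / net damage without). Inhibitor-free arms, CYP1A1 induction, lactate dehydrogenase release and barrier resistance will accompany the estimate.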